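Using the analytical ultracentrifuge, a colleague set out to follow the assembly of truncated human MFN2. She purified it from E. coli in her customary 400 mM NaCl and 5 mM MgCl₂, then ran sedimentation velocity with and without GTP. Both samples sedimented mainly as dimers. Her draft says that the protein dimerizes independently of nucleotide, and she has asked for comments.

The conclusion does not follow, because her control was probably never empty. In those buffers MFN2 retains nucleotide from E. coli and persists as a dimer, whatever instrument measures it.

She should purify again without magnesium, using 1 M NaCl through lysis and nickel chromatography and 800 mM during overnight dialysis. Magnesium chloride (5 mM) and KCl (150 mM) should first appear at gel filtration. Once HPLC of denatured material confirms that the nucleotide is gone, she can repeat both runs, expecting monomer without GTP and dimer with it.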